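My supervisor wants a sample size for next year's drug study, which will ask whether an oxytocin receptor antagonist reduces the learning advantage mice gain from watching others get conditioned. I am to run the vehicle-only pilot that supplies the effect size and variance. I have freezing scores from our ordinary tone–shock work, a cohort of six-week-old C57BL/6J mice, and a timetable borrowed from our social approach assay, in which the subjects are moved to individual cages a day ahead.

The power calculation depends on how much advantage there is for the drug to remove, so that cage move has to go. A day alone may encourage social approach, but C57BL/6J observers isolated from 24 hours before watching learn less during their own conditioning. Required numbers scale with the inverse square of the difference. If I halved it at the same variance, I would ask for about four times as many mice.

I will keep observers in settled groups of about four for two to four weeks, away from demonstrators, and move each group together at the cage change the day before. They will rejoin the same companions between the two observation days. Apart from chamber sessions, their only time alone will be about 15 minutes before testing.

After five tone-only trials and five pairings, I will estimate the advantage on trials 7–10 against identically housed and primed controls whose demonstrators heard only tones. The main study must use the same housing. Evidence for this precaution is sparse, and measuring its benefit here would take a housing-by-observation interaction test.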